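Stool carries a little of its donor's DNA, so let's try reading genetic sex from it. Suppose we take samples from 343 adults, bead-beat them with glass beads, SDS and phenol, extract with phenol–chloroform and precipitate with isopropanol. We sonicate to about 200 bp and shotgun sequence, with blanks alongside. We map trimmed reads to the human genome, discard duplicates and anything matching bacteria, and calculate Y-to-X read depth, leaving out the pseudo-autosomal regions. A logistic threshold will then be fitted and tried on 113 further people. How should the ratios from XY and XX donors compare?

The human DNA in stool comes mostly from shed gut cells and leukocytes, so it carries the donor's chromosome complement. XY cells supply one Y per X, while XX cells supply no Y, and removing the pseudo-autosomal regions eliminates the most obvious shared sequence.

One concern is that extraction might recover human DNA unevenly. Bead-beating and phenol–chloroform can certainly alter the total yield and the human-to-bacterial proportion, but X and Y come from the same nuclei and have broadly similar base composition. Erasing the separation would require nearly selective loss of Y, and neither shearing nor precipitation offers a mechanism for that. Modest coverage bias could shift the XY value without closing the gap.

Stray reads can also land on Y, especially from the X-transposed region, repeats or contaminating male DNA. They would need to approach true male coverage to confuse the groups. With confidently and uniquely mapped reads, your bacterial filter and clean blanks, they should produce only a small floor in XX samples.

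The more practical limit is that human reads are often well under 1% of a stool library. Roughly, 10,000 usable human reads from an XY donor would give a few hundred X reads and several dozen Y reads, which is ample. With only a few hundred human reads, Y could be missed by chance, so the poorest samples should be left uncalled.

You should see two well-separated groups, with XX ratios near zero and XY ratios much higher. The XY value should approach 1 if depth is normalised to uniquely mappable length, and will be lower if you use full chromosome lengths. The fitted threshold should transfer well to the 113 further people, with the few errors concentrated in samples containing very little human DNA.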